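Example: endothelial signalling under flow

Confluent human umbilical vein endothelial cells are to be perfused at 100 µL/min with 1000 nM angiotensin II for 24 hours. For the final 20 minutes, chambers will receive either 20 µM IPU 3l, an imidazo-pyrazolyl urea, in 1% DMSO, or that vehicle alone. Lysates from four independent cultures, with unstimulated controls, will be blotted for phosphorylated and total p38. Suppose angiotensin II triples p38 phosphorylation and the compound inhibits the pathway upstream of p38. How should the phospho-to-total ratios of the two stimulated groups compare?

The first consideration is whether 20 minutes is long enough. At 100 µL/min, 2 mL passes through, carrying 40 nmol of compound. For a chamber and tubing holding roughly 100–200 µL, exchange takes a few minutes, and cellular uptake is unlikely to exhaust the supply. Phosphate on p38 also turns over within minutes, so blocking upstream input should let phosphatases lower the signal in time, even after 24 hours of stimulation. Total p38 turns over across many hours and should barely change.

Toxicity from the compound or 1% DMSO could in principle imitate inhibition, but it would require severe injury or ATP depletion within those 20 minutes, which is unlikely. Both groups receive the same solvent, the ratio corrects for modest cell loss, and acute stress generally raises p38 phosphorylation.

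The compound-treated group should therefore show a lower phospho-to-total p38 ratio than the angiotensin II plus vehicle group. With unstimulated cells set to 1, vehicle should be about 3 and the compound should bring the ratio towards 1, with total p38 unchanged. The extent depends on how complete the inhibition is, and suppression of basal signalling could take it below 1.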